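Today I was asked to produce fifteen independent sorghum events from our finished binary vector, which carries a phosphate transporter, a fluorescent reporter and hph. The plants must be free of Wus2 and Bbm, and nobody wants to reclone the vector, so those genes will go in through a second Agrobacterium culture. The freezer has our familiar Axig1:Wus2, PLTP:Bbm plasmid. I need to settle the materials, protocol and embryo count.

The usual move would be to take the familiar plasmid, but its weak Axig1 promoter is suited to a cell that makes WUS protein for itself. My plants must come from neighbouring cells that received only the transporter. They could fluoresce beautifully and never form shoots, however many embryos I cut. I will therefore get a vector with strong PLTP driving both Wus2 and Bbm, since PLTP on Bbm alone appears insufficient.

With that settled, I will follow these steps.

1. I will put each vector into thymidine-auxotrophic LBA4404 with an accessory virulence plasmid, and suspend each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet.
2. I will mix nine parts transporter culture with one part morphogene culture and infect 1.5–2 mm embryos for five minutes. Each culture alone will serve as a control.
3. The embryos will co-cultivate for seven days in darkness at 24°C, then rest for seven days.
4. I will mature them on 20 mg/L hygromycin until shoots form, then root without selection.
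5. I will run PCR for the transporter, hph and morphogenes, discarding escapes and morphogene carriers. Up to a fifth of regenerants may be escapes, and a third to a half of the positives may be carriers.
6. I will distinguish plants from the same embryo by adaptor-ligation PCR of T-DNA junctions, with wild type to reveal background bands. Simply counting plants could inflate my total more than twofold.

The embryo count is the events needed divided by independent, morphogene-free events per embryo. Assuming 10%, I get 15 / 0.10 = 150, which I will double to 300 for batch variation and poor expression. My construct or genotype may give less, so I will revise that after the first batches.

The promoter explanation is likely rather than proven. If delivery is good but trait-bearing shoots never appear, I will check Wus2 expression before scaling up.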